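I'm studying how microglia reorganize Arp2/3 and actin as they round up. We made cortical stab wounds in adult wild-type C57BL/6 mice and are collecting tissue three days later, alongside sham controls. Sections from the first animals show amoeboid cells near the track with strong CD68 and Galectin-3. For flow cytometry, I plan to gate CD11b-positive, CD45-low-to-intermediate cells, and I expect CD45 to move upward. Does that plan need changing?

Your plan is appropriate. Reactive microglia can stay CD45-low and lose substantial CD11b when they have lacked Arp2/3 during development. Your mice are wild type and were injured as adults, so that cause is absent. After injury, a CD45 rise is a reasonable expectation, and CD11b is a suitable gating marker.

Dissect equal areas around the wound and from matching sham cortex, since distant tissue will dilute the response. Process the samples together and acquire them at the same settings. Gate live singlets, select CD11b-positive, CD45-positive cells, and exclude Ly6G-positive neutrophils and Ly6C-high monocytes. Use fluorescence-minus-one controls to establish background.

Locate microglia in the shams, then draw a CD45-low-to-intermediate gate wide enough to accommodate an upward shift. Report cell counts and median CD45 and CD11b for each mouse, and tally CD45-high cells separately.

Your main difficulty will be at the upper boundary. Recruited monocytes lose Ly6C as they mature and can overlap with reactive microglia, so be cautious about assigning an origin to cells there.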